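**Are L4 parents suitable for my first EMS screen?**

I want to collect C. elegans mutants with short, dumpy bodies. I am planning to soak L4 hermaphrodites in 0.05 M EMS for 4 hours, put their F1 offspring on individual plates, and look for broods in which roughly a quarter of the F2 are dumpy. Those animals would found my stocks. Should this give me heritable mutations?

**Best answer**

Yes. The time to insist on L1 to L3 parents is when you pick dominant mutants directly in the F1. In unc-17 suppressor selections of that kind, treating young adults gives candidates that mostly fail to transmit. You are choosing animals a generation later, and a mutation segregating in an F2 brood has necessarily been inherited through the F1's germ cells. The customary L4 treatment is right for that design, so carry on with your protocol and start your stocks from the dumpy F2s.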